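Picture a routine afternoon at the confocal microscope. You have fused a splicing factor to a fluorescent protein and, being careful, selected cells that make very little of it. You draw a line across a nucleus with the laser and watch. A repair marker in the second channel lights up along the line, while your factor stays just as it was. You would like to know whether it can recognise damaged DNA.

Before you answer no, ask how many molecules were free to come. This protein already has a job, and if splicing occupies most of it, even excellent binding sites will stay nearly empty. So give it some spare capacity. Express about three times as much. In other dishes, stop transcription with 50 μM DRB or splicing with 100 nM spliceostatin A for an hour, and compare with vehicle. If each change brings out a stripe, short supply becomes your working hypothesis. Whether the native protein gathers there in untreated cells remains a separate question.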